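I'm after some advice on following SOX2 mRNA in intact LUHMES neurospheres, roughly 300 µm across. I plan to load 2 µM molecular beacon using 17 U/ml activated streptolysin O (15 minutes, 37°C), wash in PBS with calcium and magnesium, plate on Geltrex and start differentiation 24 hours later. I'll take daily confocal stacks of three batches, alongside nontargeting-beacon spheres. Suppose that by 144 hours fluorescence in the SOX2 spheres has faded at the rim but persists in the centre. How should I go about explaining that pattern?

Streptolysin O loading was developed for suspensions and monolayers, where every membrane meets the reagent and then the resealing medium. Your central cells sit roughly ten to fifteen cells deep, so a cholesterol-binding protein will probably load the rim more heavily in 15 minutes. That bias alone would give a dim centre, however, which is the opposite of your pattern. Light attenuation also favours the rim. Your early stacks will show whether the centre had signal above the nontargeting control to begin with.

Dead cells deserve a thought, since they can autofluoresce or degrade beacons into fluorescent fragments. But permeabilisation injury should be greatest at the surface, and 300 µm spheres are more likely to have a mildly hypoxic centre than extensive necrosis. Above all, death sufficient to explain your signal should also light up the nontargeting cores. If those stay dim, this explanation has little support.

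The rim could also lose probe through division or export. LUHMES cells stop dividing within the first few days of differentiation, which limits dilution, and the rim probably starts with more beacon. Probe loss could contribute to fading over six days, but SOX2 downregulation is already expected as these cells become neurons.

Provided the central signal exceeds that of depth-matched controls, the likeliest explanation is that differentiation proceeds from the outside inward. Rim cells meet the Geltrex and differentiation medium, extend neurites and lose SOX2 mRNA, while tightly packed central cells retain it longer. Plot background-corrected radial profiles against each sphere's starting profile, then section some spheres at 144 hours for SOX2 in situ hybridisation or immunostaining, a neuronal marker such as βIII-tubulin, and a death marker. I would expect viable SOX2-positive cells centrally and neurons peripherally. Describe that as delayed central differentiation, since persistent SOX2 alone doesn't establish self-renewal or inward migration.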